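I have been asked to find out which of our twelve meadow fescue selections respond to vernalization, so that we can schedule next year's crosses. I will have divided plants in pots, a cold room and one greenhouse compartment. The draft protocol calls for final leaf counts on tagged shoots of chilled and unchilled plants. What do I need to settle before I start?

My main concern is what an unchanged count would mean. In greenhouse timothy clones, leaf number usually stays about level even when cold is what makes heading possible. That has not been established for meadow fescue, but noting heads adds little work when I am already handling every pot.

I will keep the counts and add heading dates, with a separate list of plants that never head. I will also mark tillers as vegetative, elongating or generative, so that bare stems do not pass for flowering.

The chilled plants and warm controls must enter long days together. I will start with 16 h and put that in the report. In timothy it separates accessions best, as 12 h blocks flowering and 20 h can let plants bypass their need for cold.

After a repeat run, I will compare the two records. If leaf number falls wherever cold improves heading, I can keep using counts for these selections. If heading improves while counts stay level, I will schedule the crosses from heading alone.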